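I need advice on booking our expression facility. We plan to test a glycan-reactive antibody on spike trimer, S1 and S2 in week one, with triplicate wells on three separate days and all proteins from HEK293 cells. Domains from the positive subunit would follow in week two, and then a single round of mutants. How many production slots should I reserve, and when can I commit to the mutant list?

Assay noise shouldn't upset the timetable, given that much replication. The fragile point is the early decision that lets a large construct rule out the smaller ones within it. A site can be reproducibly undetectable in one construct and obvious in another, possibly because the boundaries affect its exposure or glycosylation. Repeating S1 would then just confirm a misleading negative, and you could spend your slot on S2 mutants while the target sat in the N-terminal domain.

That domain can bind an antibody as well as the trimer does when S1 from the same host shows nothing. Buy it and the receptor-binding domain now, and put both into week one. Commit to the list only after seeing all five proteins side by side.

Then reserve two rounds. The first needs wild type plus one mutant for every N-linked site in the binding domain, counting the complex-type sites. The second is for intact soluble spike carrying the candidate knockouts, singly and jointly, and a construct without the region. Keep that second booking however convincing the first round looks, because glycans used on a fragment may be unnecessary on the whole antigen.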